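A virologist would naturally assume that infected mosquito cells contain small RNAs derived from the virus. Yet a stock can carry a densovirus and yield essentially none, probably because its silencing pathways leave that virus unprocessed. Sequencing then makes it look clean.

Users of BioID, in which an enzyme tags nearby proteins with biotin, meet a similar gap. Some true neighbours barely take the tag, possibly because few lysines are accessible. In each method, being present is insufficient for being detected.

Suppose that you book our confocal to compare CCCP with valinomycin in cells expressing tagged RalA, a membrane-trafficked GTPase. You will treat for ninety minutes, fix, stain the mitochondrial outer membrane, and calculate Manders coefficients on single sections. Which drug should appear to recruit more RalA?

Where those methods need processing or tagging, Manders analysis needs the protein to lie on the organelle's own pixels. Whether Ral does so depends on the drug: it tends to encircle mitochondria after valinomycin, but to form neighbouring puncta after CCCP. Valinomycin may look stronger if its rings coincide with the outer-membrane stain, but overlap can miss nearby RalA after either drug, so the ranking need not reflect recruitment.

Unlike the virologist, you need no second assay, because your images hold the missing signal. We ask you to plot intensity across mitochondria for each treatment. If any gives offset peaks, apply one proximity measure to all conditions, controls included. Fix its settings on pilot images, and check that the result survives changes of threshold before comparing the drugs.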